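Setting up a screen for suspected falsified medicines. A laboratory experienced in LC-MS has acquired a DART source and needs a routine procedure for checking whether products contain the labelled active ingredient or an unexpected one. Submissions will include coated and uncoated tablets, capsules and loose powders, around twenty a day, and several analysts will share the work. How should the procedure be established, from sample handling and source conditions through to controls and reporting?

I would build the routine around a quick solvent extract applied to glass tips or mesh on a motorised rail. Extracts reproduce well between analysts and avoid the persistent carryover caused by bare powders and tablets.

Photograph and weigh each product, retaining some intact. Crush tablets so that coatings cannot hide the core, empty capsules and mix powders, all away from the source. Shake about 10 mg with 10 mL of methanol, centrifuge, and dilute to roughly 10 µg/mL of labelled active, or a hundredfold for unknowns. Apply 3 µL in triplicate and let it dry. Follow with a tenfold stronger solution to catch minor ingredients, and try aqueous acetonitrile for poorly extracted actives.

Start with helium at 350 °C, a rail speed of 0.5 mm/s and m/z 100 to 1000, in both polarities. Compare 250, 350 and 450 °C on representative products, then fix the settings and geometry. Search for protonated, ammoniated and deprotonated molecules against a list including common substitutes such as paracetamol and sildenafil, and investigate any strong unexplained peak. Require matching fragments and, with high resolution, mass agreement within 5 ppm.

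To check a solid directly for ingredients the extract might miss, put about 20 mg in a folded filter paper cone, clamped shut with its tip on the gas axis. The paper retains particles while letting vapour through. Start at 200 °C for 30 seconds, stay below 400 °C and follow with a blank.

Each batch needs a mass calibration check, an extraction blank and a mixed standard repeated every ten samples, with solvent blanks between products. Run genuine comparators where available. Before calling an active missing, spike it into the extract to exclude suppression. Validate with genuine products, placebos and spiked mixtures to establish detection limits and a threshold above the blank, then have every analyst pass a blind set. Twenty samples should fit comfortably into a day.

Report "labelled active detected", "labelled active not detected", "unexpected compound indicated" or "inconclusive", stating that detection establishes neither dose nor authenticity. Confirm all suspect results and about one in ten passes by LC-MS. Use chromatography from the outset for isomer questions and involatile actives such as peptides and aminoglycosides.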